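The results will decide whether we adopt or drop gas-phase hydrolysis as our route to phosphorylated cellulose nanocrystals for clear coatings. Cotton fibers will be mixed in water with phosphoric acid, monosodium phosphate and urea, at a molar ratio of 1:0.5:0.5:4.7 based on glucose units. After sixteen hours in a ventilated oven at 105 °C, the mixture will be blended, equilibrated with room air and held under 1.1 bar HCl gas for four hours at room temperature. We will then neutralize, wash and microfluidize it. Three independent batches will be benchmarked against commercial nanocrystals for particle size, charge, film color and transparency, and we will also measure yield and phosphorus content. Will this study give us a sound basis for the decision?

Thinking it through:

Gas-phase hydrolysis works because HCl dissolves in the thin layer of moisture on air-dry fibers, producing very concentrated acid. Oven drying could remove too much of that water, but equilibration with room air should restore it. Loss of phosphate is also a small concern, since phosphate monoesters hydrolyze slowly in cold acid and phosphorus will be measured.

The material entering the reactor, however, has not been washed. For every 162 g of cellulose, the recipe supplies about 49 g of phosphoric acid, 60 g of monosodium phosphate and 282 g of urea, so cellulose is under a third of the starting solids. The oven cannot be assumed to clear the urea, which decomposes slowly at 105 °C, well below its melting point of 133 °C. Even if half disappeared, more than two moles would remain per mole of glucose units.

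That residue is large compared with the acid doing the work. At roughly 7% moisture, 162 g of cotton holds 11 g of water, which dissolves only about 0.2 mole of HCl. Urea binds HCl as a salt, and phosphate salts consume more. A continuous gas supply might eventually saturate them, but the fibers would then sit in a hygroscopic, salt-rich phase with different acidity, warmed by the neutralization. Hydrolysis could be weak or uneven, leaving coarse fragments that scatter light, while hot spots could brown the released sugars in the presence of nitrogen compounds. Washing afterward would not repair incomplete hydrolysis. All three batches would share this handicap, and the commercial benchmark would reveal poor quality without identifying its cause.

The study therefore carries a substantial risk of rejecting a workable route because of the order of its steps. Considerable reagent carryover is very likely, though how much it would harm the films is less certain. Split each cured batch, wash one half to low, steady conductivity, and air-dry it before HCl exposure, processing the other half as written. Base the adoption decision on the better-performing version.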